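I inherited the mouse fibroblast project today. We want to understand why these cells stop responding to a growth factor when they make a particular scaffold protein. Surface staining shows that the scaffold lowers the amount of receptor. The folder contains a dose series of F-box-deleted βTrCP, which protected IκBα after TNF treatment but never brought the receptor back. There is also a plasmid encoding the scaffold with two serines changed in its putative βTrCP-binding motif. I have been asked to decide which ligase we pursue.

Can I cross off βTrCP? The IκBα blot only tells me that the construct works on IκBα. A dependent receptor could stay down at every dose, so another titration will not decide anything. The construct might permit lysosomal routing or disturb the assay itself. Evidence for such misses is narrow and comes mainly from human 293-derived cells, so I need to test our fibroblasts directly.

First, I will express activity as receptor signal without scaffold divided by signal with scaffold. Each treatment and line gets its own baseline, and one means no activity.

Next I will try MLN4924 and dominant-negative Cullin1. If both rescue, an SCF ligase is implicated.

Most of my effort belongs in a CRISPR knockout of βTrCP1 and βTrCP2 together. They overlap, and knockdown could leave enough to work. I will sequence every allele and subclone mixed PCR products, since antibodies may mislead me. Losing βTrCP2 may slow growth. If early cuts give no clones, I will target the WD40 repeats and allow for residual activity.

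Then I will stably return each paralog on its own, which also controls for clonal and off-target effects. HIV-1 Vpu degrades CD4 and tetherin mainly through βTrCP2, so I cannot assume that either will do. Dependence predicts a ratio approaching one in the knockout and recovering with the right paralog, perhaps beyond the parental value.

The serine mutant goes beside wild type in all four lines. Their gap should close in the knockout and reopen with add-back. Activity they both keep suggests a ligase-independent route, while a lingering gap could mean that the serines also bind another partner.

Finally, I will include dependent and insensitive control targets, titrate the receptor, and measure both surface and total protein. I will look elsewhere if downregulation survives a verified knockout that rescues the dependent control. Even a clear requirement would leave direct ubiquitination unproven.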